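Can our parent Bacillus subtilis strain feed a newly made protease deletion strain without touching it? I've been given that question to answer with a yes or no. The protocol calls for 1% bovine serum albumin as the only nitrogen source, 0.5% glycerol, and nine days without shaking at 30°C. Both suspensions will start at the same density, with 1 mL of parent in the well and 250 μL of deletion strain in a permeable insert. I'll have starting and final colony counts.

The thing that can spoil this kind of assay is an excess of cells that make no protease. When they fill the large well and account for about 80% of the population, neither strain may grow within the nine days, and rescue looks impossible.

Here the parent already has the large well. At equal density, the deletion strain makes up 0.25/(1 + 0.25), or 20% of the cells. That is the arrangement in which both partners grow robustly on this medium within the allotted time, so I can work straight through the protocol.

First, I'll wash both strains in the assay medium and match their densities, plating a sample of each for the starting count.

Second, I'll fill replicate wells and inserts as written. Alongside them go the usual controls: deletion strain facing cell-free medium, parent facing cell-free medium, and an uninoculated blank. These show how much the mutant grows unaided, whether the medium supports the parent, and whether anything is contaminated.

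Third, I'll leave the plates static at 30°C for nine days, protected from drying. A slow start on albumin is normal and gives me no reason to stop early.

Fourth, I'll resuspend and plate each compartment separately, confirming that colonies from the insert are the deletion strain so that a leak cannot pass for rescue.

Finally, I'll compare the mutant's increase beside the parent with its increase alone. Clearly greater growth beside the parent means the answer is yes.

A claim about maximum yield would be a separate job. Even a minority of non-producers may cost some biomass, and labs differ in what they find, so I would check that by varying ratio and albumin and growing to plateau. For the rescue question, this design is sound, and I'll run it unchanged.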